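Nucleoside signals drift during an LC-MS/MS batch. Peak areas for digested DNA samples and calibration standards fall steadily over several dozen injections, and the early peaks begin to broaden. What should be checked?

The likeliest cause is digest matrix building up on the guard or column inlet. Enzymes and salts can broaden early peaks and suppress ionization, affecting standards too. A dirty source may contribute, but would not broaden peaks by itself.

First inject a freshly prepared standard and compare its area, width, retention and backpressure with the start of the batch, then check the following.

1. Check the guard and column if the peak is still broad, especially if pressure has risen. Replace the guard, flush to waste with about 20 column volumes each of 5% and 90% acetonitrile in water, and re-equilibrate. Try a new column if the shape does not recover.
2. Check equilibration and mobile phase if retention has shortened. Make fresh buffer, include an organic wash in each run and allow ten column volumes to re-equilibrate. Conventional C18 can dewet in nearly pure water, so rewet it with organic solvent or use an aqueous-compatible phase.
3. Check the source if peak shape recovers but areas stay low. Infuse a standard with the column bypassed, and if the response is below normal, clean the spray needle and inlet cone or capillary.
4. Check the vials if the fresh standard looks normal. That points to degradation or adsorption in the autosampler, so keep it at about 4°C and load fewer samples at once.

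To prevent a recurrence, pass digests through prerinsed 3 or 10 kDa filters, checking recovery with standards. Inject less, match the sample solvent to the starting mobile phase, and divert the salt front to waste, switching back before deoxycytidine elutes. Randomize sample order and run a QC every ten injections.

The existing batch may be usable if each analyte has an isotope-labelled internal standard, QCs stay within about 15% of nominal and weak peaks remain quantifiable. Otherwise, reinject everything after the last passing QC with fresh calibrators, since normalizing to deoxyguanosine will not correct losses that differ between peaks.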